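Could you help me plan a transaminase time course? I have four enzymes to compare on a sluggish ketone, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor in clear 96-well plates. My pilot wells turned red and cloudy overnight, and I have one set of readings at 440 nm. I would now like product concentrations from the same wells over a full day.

That cloudiness is a precipitate, and reading it in suspension is only semi-quantitative. Seal your next plate with optically clear adhesive PCR film, take a baseline, and shake it upside down with the liquid touching the adhesive. The red solid collects there as a transparent layer. At each time point, turn the plate upright, read at 440 nm through the attached film, and invert it again. Don't resuspend the solid or change the seal, since the film holds your accumulated signal. Get concentrations from identically handled 0.1–1.0 mM pyruvate standards reacted to completion.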